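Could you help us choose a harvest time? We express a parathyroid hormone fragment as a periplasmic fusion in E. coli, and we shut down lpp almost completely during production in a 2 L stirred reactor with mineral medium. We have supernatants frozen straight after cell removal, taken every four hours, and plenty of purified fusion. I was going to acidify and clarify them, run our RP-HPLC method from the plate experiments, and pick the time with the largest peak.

Choose the time from gels first. Under your conditions, acid preparation can hide most of the product, probably inside outer membrane vesicles, even when plate assays and spiked standards look fine.

1. Heat unfiltered, unacidified supernatants in SDS sample buffer.
2. Run dilutions by Tricine SDS-PAGE beside known fusion amounts, and stain with Coomassie.
3. Using linear-range lanes, divide intact-band micrograms by original supernatant microliters for g/L.
4. Rely on HPLC only if early, middle and late reactor samples agree with the gel within replicate error.

This loss is documented for just one fusion, so the last step checks yours.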